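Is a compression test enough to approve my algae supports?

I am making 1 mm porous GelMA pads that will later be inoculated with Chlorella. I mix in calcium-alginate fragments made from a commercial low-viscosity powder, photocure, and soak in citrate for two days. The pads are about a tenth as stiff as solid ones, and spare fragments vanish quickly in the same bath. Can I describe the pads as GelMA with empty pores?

Neither observation shows that. Partly leached pads are also soft, and loose fragments have no surrounding network to escape. Citrate only removes calcium. Even low-viscosity alginate can be around 170 kDa, and such chains can stay inside GelMA beyond two days.

Shorten the polymer before making fragments. Stir a covered 20 mg/mL aqueous solution at 80 °C for three days, aiming for about 16 kDa. Dialyze against water with a 3.5 kDa membrane, since 12–14 kDa tubing may lose your product, and freeze-dry. Remake the pads with this material, leach for 48 hours at 37 °C in 55 mM sodium citrate in phosphate-buffered saline, and rinse well before adding algae.

Experience varies between labs, and the evidence is qualitative and limited to small, thin discs, so test your own pads. Prepare pilots with fluorescein-labeled alginate, both shortened and untreated, and image their centers before and after leaching. If the shortened material persists, wash longer and check its size by gel permeation chromatography. A dark center supports clearance but does not exclude traces.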